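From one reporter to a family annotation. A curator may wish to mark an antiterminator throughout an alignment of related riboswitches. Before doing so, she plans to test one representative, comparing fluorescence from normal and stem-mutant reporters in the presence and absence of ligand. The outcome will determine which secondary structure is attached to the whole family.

The natural first attempt is to transpose all the terminator pairs that overlap the antiterminator. Yet a fully complementary replacement can terminate poorly, as happens with yxjA in E. coli, and its brightness could misdirect the entire annotation. Each new representative's tolerance must be checked.

Transpose pairs cumulatively, one at a time from each end, until expression stays low in both conditions. Compare any constitutively bright mutant with its parent after removing the aptamer and upstream antiterminator strand from both. If only the parent is dim, the mutant terminator leaks. Base the annotation on the smallest change that locks expression off.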